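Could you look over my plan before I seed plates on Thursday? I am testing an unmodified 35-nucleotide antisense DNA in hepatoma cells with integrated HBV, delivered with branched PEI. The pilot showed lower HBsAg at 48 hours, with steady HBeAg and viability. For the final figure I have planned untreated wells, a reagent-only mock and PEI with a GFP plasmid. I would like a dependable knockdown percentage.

Add wells receiving PEI with a non-targeting, unmodified, single-stranded 35-mer, keeping the dose and mass ratio identical. Such complexes can cut HBsAg by half or slightly more regardless of sequence, while sparing HBeAg and viability. Your mock and plasmid wells will miss this because it requires short DNA and PEI together.

Divide the antisense signal by the signal from these new wells and subtract from one. Plot both relative to untreated cells as well. If the new control lowers HBsAg, move to a carrier that delivers a fluorescent oligo without depressing that baseline.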